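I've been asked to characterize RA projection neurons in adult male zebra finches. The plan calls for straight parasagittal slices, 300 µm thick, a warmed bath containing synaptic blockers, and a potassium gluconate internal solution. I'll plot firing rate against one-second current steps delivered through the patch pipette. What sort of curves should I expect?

I'll be measuring a response in a thin piece cut from a larger circuit. When the drive arrives along distant fibers, a cut that crosses their path weakens the response. That is probably why flat slices reportedly give smaller maximal HVC currents in RA than slices cut dorsal side down on a 26° ramp.

For that to bias my curves, though, the stimulus would have to travel along those axons. Mine enters through the pipette, and synaptic transmission is blocked anyway. This is intrinsic excitability, for which tilting should matter little.

I expect firing to rise with injected current, with a slope that reflects the cells' own properties. I'll cut the parasagittal slices as planned.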